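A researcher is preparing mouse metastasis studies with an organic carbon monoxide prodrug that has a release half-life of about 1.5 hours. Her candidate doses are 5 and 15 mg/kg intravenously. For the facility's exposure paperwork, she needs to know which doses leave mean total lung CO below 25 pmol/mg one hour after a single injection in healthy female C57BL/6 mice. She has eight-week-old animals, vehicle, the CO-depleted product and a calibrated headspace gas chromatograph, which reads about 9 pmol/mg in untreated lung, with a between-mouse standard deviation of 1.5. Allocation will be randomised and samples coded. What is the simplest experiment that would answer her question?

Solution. The limit sits 16 pmol/mg above background. With a standard deviation of 1.5, six mice give a standard error near 0.6, and even tripled variability after dosing would resolve all but borderline means. Small groups will therefore do. Blood retained in the lung contributes haemoglobin-bound CO, but this belongs in a total lung measurement, so she should collect consistently without perfusing. The depleted product will matter for attributing effects on metastasis, whereas an absolute exposure limit holds whatever causes the CO to rise.

The harder question is when the measured gas was released. After one hour, a 1.5-hour half-life leaves about 63% of the prodrug unreacted, before allowing for clearance. Any in the lung can keep releasing during homogenisation and headspace incubation, and the chromatograph will count that as CO present at death. Acid used to liberate haem-bound CO cannot be assumed to stop an organic release reaction.

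To gauge the size, assume a molecular weight of 400 and even distribution. Then 15 mg/kg is about 38 pmol/mg, with 24 still unreleased, while 5 mg/kg leaves about 8. Clearance would lower these figures and lung accumulation would raise them, but release in the vial could plausibly make an acceptable dose fail. Because this error only adds CO, a passing result remains valid.

She should randomise six mice each to vehicle, 5 and 15 mg/kg, collect lungs at one hour, and process the coded samples promptly, keeping them cold and sealed until assay. The one addition is to spike spare vehicle lung with intact prodrug at roughly the estimated level and run it through the identical workup beside unspiked tissue. A dose passes if its mean's upper 95% confidence bound is below 25. A higher reading counts against the dose if the spike adds negligible CO, and otherwise remains unresolved until release during workup is suppressed. I am confident that passes can be trusted, while false failure is a real risk at 15 mg/kg.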